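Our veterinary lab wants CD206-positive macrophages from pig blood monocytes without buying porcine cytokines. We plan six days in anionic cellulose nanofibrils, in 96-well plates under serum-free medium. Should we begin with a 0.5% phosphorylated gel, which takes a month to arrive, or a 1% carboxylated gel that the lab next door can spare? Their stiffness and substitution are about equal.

**Best answer:** Availability is a fair tiebreaker between equivalent materials, but these have only been declared equivalent on physical grounds. A cell's response need not follow charge or firmness, and two surfaces that agree on both can steer it to different degrees.

Here the unmatched detail is the group carrying the charge. I suspect that the borrowed gel would understate what pig monocytes can do, and send you back to cytokines unnecessarily. That is an extrapolation from a small amount of human evidence, with no known mechanism to support it.

In human monocytes, the choice of group takes the CD206-positive share from about 25% with sulfate, through 40% with carboxylate, to 80% with phosphate. I would wait for the phosphorylated gel.

Use it close to its supplied 0.5%. Stir 25 µL of 10× PBS into 475 µL of autoclaved gel, followed by 25 µL of concentrated cells. In the first run, split each animal's cells between both gels and unstimulated plastic, and measure viability as well as CD206 on day six. If pigs share the human preference, phosphate should give the highest fraction.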